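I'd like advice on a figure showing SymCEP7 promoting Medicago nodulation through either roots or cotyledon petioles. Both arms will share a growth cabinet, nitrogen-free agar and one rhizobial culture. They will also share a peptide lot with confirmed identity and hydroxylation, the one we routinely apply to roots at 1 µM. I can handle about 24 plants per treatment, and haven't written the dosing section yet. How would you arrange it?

With a synthetic peptide, the usual fear is having the wrong modified form, but your lot is already confirmed.

Think instead about comparing two routes that put different obstacles before the same receptor. It is tempting to match their concentrations and start times for fairness. Yet when one route is slow and admits little, matching what you apply can leave the exposures badly mismatched.

Your root arm has to get past the endodermis. Most peptide stays outside it, and the rest takes roughly two days to show up in the root vasculature. The petiole arm avoids this, which is probably why it needs so little to act on CRA2 in the shoot. Match both at 1 µM and the organs will seem to have opposing roles. Match them at 10 nM and the roots will seem unresponsive.

Give each arm its own dose and clock. For roots, use 1 µM, starting at least 48 hours before inoculation. On petioles, that concentration reduces and delays nodulation, for reasons still unknown. Promotion occurs from 10 pM to 10 nM and is undetectable by 100 nM, so use 10 nM as your shoot positive control, within a tenfold series from 1 pM to 1 µM.

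Place 10 µl on four-day-old plants, with shoots clear of the agar, and top up daily for five days without runoff. Begin no later than inoculation, because the little evidence available shows no boost from starting 24 hours afterwards. Count early and at day 14, and compare each treatment with water given by the same route.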